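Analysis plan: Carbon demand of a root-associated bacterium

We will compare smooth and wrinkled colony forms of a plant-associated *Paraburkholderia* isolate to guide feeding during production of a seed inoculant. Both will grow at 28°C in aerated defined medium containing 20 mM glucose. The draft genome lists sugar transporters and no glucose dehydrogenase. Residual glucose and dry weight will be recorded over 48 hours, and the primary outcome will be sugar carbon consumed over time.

The absence of an annotated glucose dehydrogenase does not guarantee that lost glucose has been consumed. The related *Burkholderia pseudomallei* K96243 also lacks that annotation, yet in shaken RPMI with citrate, its variants temporarily accumulate gluconate at approximately 30–90% of the glucose supplied. We do not know whether our organism does this in our medium. If it does, glucose readings would overestimate early carbon demand, so a preliminary check will determine the calculation.

**Initial check.** We will assay glucose, gluconate and 2-ketogluconate in uninoculated medium and in supernatants taken when about half, and then almost all, of the glucose has disappeared. Each colony form will be tested, because agreement in glucose does not imply agreement in gluconate. The 48-hour sample alone could miss a product that had come and gone.

**Assessment.** The molar increase in each acid will be divided by the molar loss of glucose. For this project, we will regard a share as negligible if it is within the measurement uncertainty of that loss.

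**Main calculation.** If gluconate is appreciable, we will quantify it with glucose throughout the run by proton NMR. With concentrations in mM, net carbon consumed in mmol/L will be:

6 × [(glucose + gluconate) at the start − (glucose + gluconate) at time t].

A decline in gluconate will be reported as a net change, with no claim about when uptake began.

**Further oxidation.** Should 2-ketogluconate be detected, our first approach will be to include it in the remaining pool. How accurate that adjustment is remains an open question, so we will show results with and without it.

**Plausibility.** Biomass gain will be checked against all the carbon removed, including any other organic ingredients.

**Decision.** If both acids are negligible in both forms, we will base feeding on glucose loss. If either form leaves a meaningful share as gluconate, we will use the summed pool for both.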